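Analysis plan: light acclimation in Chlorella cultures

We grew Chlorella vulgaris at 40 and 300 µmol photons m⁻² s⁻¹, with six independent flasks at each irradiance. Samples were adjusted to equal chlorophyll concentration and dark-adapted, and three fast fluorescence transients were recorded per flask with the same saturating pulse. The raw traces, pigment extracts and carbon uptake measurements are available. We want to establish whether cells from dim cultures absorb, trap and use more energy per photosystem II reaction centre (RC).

Fluxes will be analysed both with and without a correction for excitation sharing among photosystem II units. The standard JIP-test treats these units as independent. Where they are connected, closed centres pass energy to open ones, the early rise flattens, and fluxes per RC are underestimated. Growth irradiance can alter connectivity, so unequal bias could create or reverse a difference between our cultures.

1. From each trace, we will extract F50, F100 and F300 (at 50, 100 and 300 µs), FJ (at 2 ms) and the maximum, Fm. F50 will be the origin throughout, and the earliest readings must be free of artefacts.

2. We will compute the conventional quantities.
   - φ = 1 − F50/Fm
   - VJ = (FJ − F50)/(Fm − F50)
   - M0 = 4(F300 − F50)/(Fm − F50)
   - Trapping is TR/RC = M0/VJ.
   - Absorption is ABS/RC = (TR/RC)/φ.
   - Electron transport is ET/RC = (TR/RC)(1 − VJ).
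   - Dissipation is DI/RC = ABS/RC − TR/RC.

3. We will estimate the curvature constant C and connectivity p.
   - W = (F100 − F50)/(FJ − F50)
   - WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
   - C = (WE − W)/[VJ × W × (1 − WE)]
   - p = C/(C + VJ)

4. Traces with negative or extreme C will be inspected, since a sigmoidal rise should give W below WE and p between zero and one.

5. All four fluxes will be multiplied by their own trace's 1 + C before averaging within flasks.

6. With flasks as replicates, we will test the effect of irradiance on p and on both sets of fluxes.

Similar C at both irradiances will mean that the correction mostly changes the scale. Any effect that disappears or reverses will be reported as dependent on the connectivity model, and both versions will be compared with chlorophyll content and carbon gain per absorbed photon. Corrected values will be labelled model estimates, because the supporting evidence is limited to a few land plants and the cause of the curvature is debated.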